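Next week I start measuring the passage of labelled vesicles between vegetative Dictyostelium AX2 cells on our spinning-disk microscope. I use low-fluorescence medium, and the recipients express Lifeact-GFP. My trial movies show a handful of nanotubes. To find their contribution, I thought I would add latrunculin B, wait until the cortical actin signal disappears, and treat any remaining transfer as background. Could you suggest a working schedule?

Switch your background treatment to 50 µM cytochalasin D. In these amoebae, expect latrunculin B to increase tubes by more than an order of magnitude even as the cortex disappears, potentially inflating your background.

First validate suppression, since the doses rest on limited evidence in HL5 and your medium differs.

1. Give four dishes vehicle, 50 µM cytochalasin D, 10 µM latrunculin B or both, all at the same DMSO concentration.
2. After 20–60 minutes at 22 °C, take live stacks in 0.2–0.5 µm steps with the drugs present.
3. Identify raised connections by brightfield or fresh membrane stain, because Lifeact becomes patchy.
4. Score tubes and connected cells per 100 cells in at least ten fields per dish on three days, aiming for 1,000 cells per treatment.
5. Proceed when latrunculin alone gives many tubes and both cytochalasin dishes give virtually none. Otherwise, adjust dose or timing.

Then report vehicle minus cytochalasin as cytochalasin-sensitive transfer. Engulfment and motility may also fall, so capture vesicles crossing tubes to confirm their path.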